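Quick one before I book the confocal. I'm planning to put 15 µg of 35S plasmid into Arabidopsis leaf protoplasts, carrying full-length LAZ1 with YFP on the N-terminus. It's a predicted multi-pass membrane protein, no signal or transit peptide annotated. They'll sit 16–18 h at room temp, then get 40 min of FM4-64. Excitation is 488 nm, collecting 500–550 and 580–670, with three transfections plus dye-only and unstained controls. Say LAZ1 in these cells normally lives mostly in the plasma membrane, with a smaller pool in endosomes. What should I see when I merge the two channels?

I first wonder whether N-terminal YFP could misdirect LAZ1. It adds about 27 kDa, but there is no annotated signal or transit peptide to block, and multi-pass proteins generally insert through their transmembrane segments. The tag would have to hide an essential sorting motif to relocate most of the protein, and nothing here suggests that.

Next I compare the timings. YFP maturation takes roughly tens of minutes and delivery to the surface an hour or a few, so 16–18 h is ample. Strong 35S expression could saturate ER export in the brightest cells, so I'd image moderate expressers. FM4-64 labels the surface almost immediately, early endosomes in roughly 5–15 minutes, later endosomes in 30–60 minutes, and the tonoplast over hours. Forty minutes suits both LAZ1 pools.

Could the optics fake overlap? YFP's tail puts roughly a tenth of its emission beyond 580 nm, which matters mainly where YFP greatly outshines the dye. A look at transfected cells before staining will show how much. Chlorophyll also enters near 650–670 nm, but chloroplasts are roughly 5 µm across, against a micron or less for endosomes, and the unstained control identifies them.

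With YFP in green and FM4-64 in red, I'd expect a yellow rim around transfected protoplasts and a smaller number of yellow puncta in the cytoplasm. Some puncta will be only red or only green, because the two endosome populations overlap incompletely. Chloroplasts may appear red, the vacuole should stay dark, and untransfected cells will have red rims.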